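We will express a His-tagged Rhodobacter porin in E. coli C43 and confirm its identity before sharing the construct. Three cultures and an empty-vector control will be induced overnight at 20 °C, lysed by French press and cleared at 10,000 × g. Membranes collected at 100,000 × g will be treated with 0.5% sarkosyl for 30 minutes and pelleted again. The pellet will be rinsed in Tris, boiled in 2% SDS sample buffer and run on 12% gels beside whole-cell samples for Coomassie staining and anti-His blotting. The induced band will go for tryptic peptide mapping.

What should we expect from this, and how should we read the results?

The likely result is an induced band in the whole-cell lanes of all three cultures, with an anti-His signal at the same position and probably some enrichment in the sarkosyl pellet. Boiling in SDS should dissociate the trimer, so look near the monomer mass, allowing for the tag and any signal peptide cleavage.

The empty-vector pellet will not be blank. Host OmpF and OmpA survive sarkosyl and run at roughly 35 to 40 kDa, possibly overlapping your porin. The control cells also escape the burden of overexpression, so their host bands may differ in intensity, making a Coomassie difference alone weak evidence. Your blot and peptide mapping already resolve this, because Rhodobacter peptides will be readily distinguishable from those of E. coli. Some host peptides in the slice would be unsurprising.

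Only the expressing cultures are likely to contain much aggregated protein, and small aggregates can escape the 10,000 × g spin, sediment with membranes and resist sarkosyl. A band in that pellet therefore does not establish folding or outer membrane insertion, but misfolded porin yields the same peptides, and identity is all you are claiming. Likewise, a strong whole-cell band with a weak pellet band would most plausibly mean inclusion bodies were lost during clearing, in which case the whole-cell band will serve for mapping. A negative blot with convincing peptides would point to a missing tag, particularly if it was placed ahead of a cleaved signal sequence.

Go ahead as planned. An anti-His band of about the right size, absent from the control and yielding several unique peptides spread along the expected sequence, is sufficient to share the construct as expressing the tagged porin.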